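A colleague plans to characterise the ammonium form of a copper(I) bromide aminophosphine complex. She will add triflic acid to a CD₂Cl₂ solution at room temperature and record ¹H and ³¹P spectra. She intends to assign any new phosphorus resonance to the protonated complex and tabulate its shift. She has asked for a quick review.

A new phosphorus resonance appears whenever the environment of phosphorus changes. Protonating a nearby amine can cause that, but so can replacing the metal with a proton. Her assignment needs to distinguish the two.

There is a precedent in silver chemistry. With a silver chloride complex of a bulky ortho-dimethylaminophenyl phosphine, triflic acid protonates phosphorus and drives off the metal even at low temperature. HCl in cold dichloromethane protonates nitrogen and keeps Ag–P intact. Whether copper behaves similarly is something she must test, and the silver result establishes no general protection by halides.

A reasonable trial is 10 mg in CD₂Cl₂ with 1 equiv of 4 M HCl in dioxane, added at −70 °C and observed no warmer than −50 °C. She should look for N–H, and for the roughly 500 Hz P–H proton doublet that would expose demetallation. Copper often broadens phosphorus signals, and chloride could exchange with her bromide, which would also move the shift.

I recommend running that trial beside an identically treated sample of free ligand before she tabulates anything.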